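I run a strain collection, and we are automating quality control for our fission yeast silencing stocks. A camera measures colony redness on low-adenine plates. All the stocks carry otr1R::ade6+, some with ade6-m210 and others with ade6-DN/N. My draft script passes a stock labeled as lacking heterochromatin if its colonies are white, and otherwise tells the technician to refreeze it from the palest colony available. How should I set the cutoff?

Use a separate acceptance range for each endogenous ade6 allele. A correct clr4∆ stock is faint pink or almost white with ade6-m210, yet clearly pink with ade6-DN/N. One whiteness cutoff would fail good stocks in the deletion background. Refreezing their palest colonies could then replace them with variants that have chaperone or transcription defects, or that cannot make pigment.

1. Group the stocks by ade6 allele.

2. For each group, image a silenced parent and a genotype-verified clr4∆ reference, using the same medium batch, temperature and incubation time as the stocks.

3. Set the range from replicate platings of that reference. For ade6-DN/N, flag colonies that are too white as well as those that are too red.

4. Genotype flagged stocks before replacing anything. For unexpected whites, measure reporter RNA by RT-qPCR, because silencing of ade5 can whiten a colony whose reporter is still off.

Experience with these colors varies from lab to lab, and the evidence is qualitative. Check that your two clr4∆ references actually differ on camera, and recalibrate whenever the medium changes.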